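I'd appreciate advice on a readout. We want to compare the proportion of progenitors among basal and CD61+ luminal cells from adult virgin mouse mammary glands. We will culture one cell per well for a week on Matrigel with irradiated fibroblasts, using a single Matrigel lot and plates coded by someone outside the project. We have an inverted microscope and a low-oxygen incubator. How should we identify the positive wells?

Observer expectation is the first thing most people would raise, and your coding takes care of it. What remains is whether every true positive will display the sign you choose. If one kind often lacks it, that kind is undercounted even by an impartial judge. In mapping drug binding sites, for instance, demanding that the drug displace a labelling probe can exclude a real site, perhaps because the probe holds on more strongly.

With your microscope, the obvious sign is an organoid. Basal progenitors generally oblige, but luminal ones make much smaller clones, and around half their productive wells look empty. You would mistake a difference in how much progenitors produce for a difference in how many there are.

Identify positives by replating instead. On day 7, dissociate all the wells individually with dispase followed by trypsin, including those where you see nothing. Transfer them to adherent cultures with irradiated fibroblasts and colony medium containing serum and EGF. Use 5% oxygen and 10 µM Y-27632, or you will underdetect basal colony-forming cells. Plate the entire harvest unless the clone is large. Any epithelial colony after 6–7 days makes the original well positive. Give the positive fraction for each population and, separately, the median and spread of dilution-corrected output per clone.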